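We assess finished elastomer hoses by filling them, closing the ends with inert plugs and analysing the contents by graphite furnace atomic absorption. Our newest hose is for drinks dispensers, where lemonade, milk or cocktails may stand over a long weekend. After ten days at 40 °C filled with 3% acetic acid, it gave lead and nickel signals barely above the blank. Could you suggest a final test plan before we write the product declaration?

Your readings arise when metal passes from the hose wall into the filling liquid, so they reflect that liquid as well as the formulation. Acid dissolves many metal compounds well, yet some elastomers release much more nickel or lead into 50% ethanol. For lead, the gap can exceed a hundredfold. Extraction of metals bound in organic additives is a possible but unproven explanation. Using whole hoses and a furnace does not remove this dependence, so at present only the lemonade use is supported.

1. Fill unused replicate lengths with 50% ethanol, and separate lengths from the same lot with 3% acetic acid. This pairing is the essential change. Acid stays because it usually draws out more zinc and aluminium, and sometimes more lead.
2. Record the wetted area and fill volume, keeping them equal between liquids.
3. Prepare blanks of each liquid in polypropylene tubes, in contact with the same plug material, and treat them like the samples throughout.
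4. Incubate for ten days at 40 °C, since weekend contact exceeds a day. A low reading after 24 hours cannot predict the final one.
5. Recover and acidify the liquids, evaporate the ethanol and restore a known volume. Check spike recovery on your furnace, and establish a quantification limit for each liquid that lies below the limits you must meet.
6. Take the higher result for each element and compare it with that element's limit. If the service bore differs, multiply by the area per volume in service divided by that in the test.
7. Repeat anything borderline.

Too few formulations have been examined to predict the ethanol value from the acid value or polymer type. It is also uncertain how faithfully ethanol represents milk, so check any commercially important failure by filling the hose with the actual drink.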